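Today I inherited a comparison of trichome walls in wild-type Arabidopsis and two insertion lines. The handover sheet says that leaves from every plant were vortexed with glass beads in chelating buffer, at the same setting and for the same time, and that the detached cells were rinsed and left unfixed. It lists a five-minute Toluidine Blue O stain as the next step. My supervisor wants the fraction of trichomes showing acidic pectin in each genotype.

My first question is whether five minutes will do. It would fall short for trichomes freed by gentle magnetic stirring, most of which are still faint at that stage and need about an hour. They probably stay more intact and admit dye slowly, so an early count makes them look short of pectin. These samples were all vortexed, though, and vortexed trichomes mostly turn pink-purple within five minutes. The time on the sheet is appropriate, and I will keep it.

The agitation was also matched across plants, so I can go straight to the bench.

1. I will resuspend each sample and transfer 20 µL to a tube with 20 µL of 0.02% (w/v) aqueous dye, making the final concentration 0.01%.
2. I will close the tubes and leave them for five minutes at room temperature, staggering the starts so that each gets the same exposure.
3. I will mount the cells in water and examine them in brightfield, beginning with wild type to see that the dye is working.
4. I will assign each whole trichome to pink-purple, blue-green, mixed or faint/unstained. Speckled pink-purple counts just as uniform colour does. Clumps stuck to the outside are probably leaf debris, so I will ignore them, and I do not need a sucrose gradient to remove them.
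5. For each plant, I will divide the count in each class by all the trichomes I looked at, pale ones included, and then compare genotypes using plants as replicates.

I can read pink-purple as acidic pectin in the normal way. If an insertion line looks different, Ruthenium Red will give me an independent check. I may see no blue-green at all, which would not rule out a little lignin, but that would need a permanganate-based stain and is outside what I was asked.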